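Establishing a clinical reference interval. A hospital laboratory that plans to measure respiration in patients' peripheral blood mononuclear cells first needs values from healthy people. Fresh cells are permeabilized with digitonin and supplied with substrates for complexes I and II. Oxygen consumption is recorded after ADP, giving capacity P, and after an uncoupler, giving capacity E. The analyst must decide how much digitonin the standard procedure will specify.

Run the entire assay on healthy cells at separate doses, such as 2 to 6 µg/million cells, and specify the one where E approximately equals P and neither has declined. Insufficient digitonin keeps ADP out and understates P, while an excess suppresses E and eventually both. Titrating to maximal respiration with succinate and ADP fails because these cells respond biphasically, peaking at a dose that drives E below P. The evidence is limited, so verify each lot locally. Disease may truly separate the two capacities, so never force patients' values to agree.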